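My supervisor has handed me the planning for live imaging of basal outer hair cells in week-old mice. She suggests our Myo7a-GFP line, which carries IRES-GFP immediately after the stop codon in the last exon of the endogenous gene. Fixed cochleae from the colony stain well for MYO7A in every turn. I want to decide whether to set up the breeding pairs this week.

Myo7a and basal outer hair cells make me pause. The standard promoter fragment tracks just the canonical isoform and is nearly silent in those cells, which apparently start transcription elsewhere. If that fragment drove our GFP, I would switch drivers. But our cassette sits at the shared end of the native gene, so transcripts from either start will carry it. Nothing here selects the canonical start, and the staining is a reasonable guide. I'll set up the pairs and do my ordinary brightness check on the first litter.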